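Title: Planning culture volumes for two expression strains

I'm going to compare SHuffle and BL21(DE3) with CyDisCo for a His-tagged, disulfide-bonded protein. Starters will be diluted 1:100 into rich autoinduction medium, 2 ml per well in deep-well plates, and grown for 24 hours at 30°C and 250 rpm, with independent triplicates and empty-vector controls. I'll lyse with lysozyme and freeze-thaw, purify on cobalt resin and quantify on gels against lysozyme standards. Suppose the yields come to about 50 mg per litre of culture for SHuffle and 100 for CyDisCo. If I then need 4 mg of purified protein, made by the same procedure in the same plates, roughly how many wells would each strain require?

Let's start with one well. It holds 2 ml, so 50 mg per litre gives us 0.1 mg from SHuffle, and 100 mg per litre gives us 0.2 mg from CyDisCo. Before we multiply up, we should ask whether anything in the handling makes those figures misleading.

The plate and its seal limit oxygen supply and let some water evaporate. The rich medium can carry metal-binding components into the lysate, freeze-thaw can aggregate some protein, and the plastic and resin retain a little. However, our yields were measured after all those losses. They would matter only if they changed in the production run, and adding identical wells preserves the aeration and chemistry. If we pool pellets, we just scale the lysis buffer and resin in proportion.

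Lysozyme deserves a closer look because it appears twice. As the lysis reagent, it could carry into the eluate and inflate a band near 14 kDa. It would have to both survive washing and run with our protein, and the empty-vector lanes would reveal that. As the standard, it may bind a different amount of dye per milligram than our protein does. That could shift the absolute mass, perhaps by tens of percent as a rough guide, but it affects both strains equally and gives us no reason to adjust in a particular direction. If the 4 mg must be exact, we can check the pooled protein by absorbance at 280 nm after removing the imidazole.

So we divide 4 mg by the yield per well and get about 40 wells for SHuffle, or 80 ml of culture, and about 20 wells for CyDisCo, or 40 ml. Setting up 48 and 24 wells would give us a comfortable 20% margin.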